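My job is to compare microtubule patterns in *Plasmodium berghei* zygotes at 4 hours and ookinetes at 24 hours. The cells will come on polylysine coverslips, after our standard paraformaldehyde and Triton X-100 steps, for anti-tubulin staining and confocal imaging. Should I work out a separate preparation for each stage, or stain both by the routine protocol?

One label has to get inside two quite different cells, and a tighter cell could look falsely empty. I'm reminded of MboI cutting DNA poorly in thick tissue sections, possibly for lack of penetration. Unfixed ookinetes can similarly exclude Tubulin Tracker Deep Red while zygotes stain, and 2 minutes in 250 µg/mL lysophosphatidylcholine rescues only some. Labs disagree about that, so with unfixed cells I'd check.

But that failure needs an intact barrier, and my cells will already be fixed and permeabilized. A separate preparation would gain me nothing. I'll stain both stages together by the routine protocol and compare their patterns.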